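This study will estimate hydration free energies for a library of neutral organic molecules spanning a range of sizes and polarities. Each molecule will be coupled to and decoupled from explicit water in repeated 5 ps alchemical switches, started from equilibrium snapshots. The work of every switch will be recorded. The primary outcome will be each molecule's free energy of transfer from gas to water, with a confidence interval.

Values produced with default linear coupling could carry about 2 kJ/mol of avoidable error, rising toward 10 kJ/mol if the soft-core settings are less well tuned. We will instead use enveloping distribution sampling (EDS) with negative smoothness. With few exceptions, it lowers the direction-averaged dissipation of hydration switches this fast, chiefly because the cavity forms earlier and less abruptly. We expect the largest benefit for bulky molecules and a smaller one for small polar molecules.

1. We will equilibrate the noninteracting state A and the hydrated state B for each molecule. These runs will supply starting snapshots and the mean μ and standard deviation σ of ΔU = U_B − U_A in each state.

2. Lennard-Jones and electrostatic interactions will both remain soft-core, in the AMBER18 form with α = 0.5 and β = 12 Å².

3. The smoothness will scale inversely with the range of ΔU, as s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). We adopt −10 because it works in simple model systems, without assuming that it is the best value.

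4. The offset will vary as E(λ) = (1−λ)μ_A + λμ_B. Negative s draws ΔU toward this moving target.

5. A custom integrator will run both directions on U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. Work will be accumulated from the full energy change at every λ update, including the change in E.

6. We will apply Bennett's acceptance ratio and then add E(1) = μ_B, because the simulated final state is shifted by that amount. Confidence intervals will come from bootstrapping the switches.

7. We will report the dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, and inspect the overlap of forward and sign-reversed backward work.

We anticipate accuracy approaching 4 kJ/mol for most molecules. Switches of 1–3 ps would be unreliable with either path, while 10 ps would bring both into line with equilibrium results at twice the switching cost. Production will therefore use EDS at 5 ps, with longer switches for any molecule lacking overlap.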